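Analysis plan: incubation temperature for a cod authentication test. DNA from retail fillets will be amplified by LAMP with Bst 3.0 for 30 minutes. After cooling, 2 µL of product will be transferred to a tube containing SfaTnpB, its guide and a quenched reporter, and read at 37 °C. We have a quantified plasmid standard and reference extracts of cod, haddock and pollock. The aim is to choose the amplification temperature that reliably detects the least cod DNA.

Run an ordinary LAMP gradient from 50 to 65 °C, and choose the temperature that amplifies low inputs fastest and most consistently while blanks and other species stay negative. Confirm the product with the reporter step.

A cooler search is needed when a moderately heat-tolerant nuclease shares the amplification tube, because preserving its activity then matters more than DNA yield. Here SfaTnpB meets only a cooled aliquot and works at 37 °C. It never experiences the amplification temperature, so LAMP can be optimised on its own terms.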